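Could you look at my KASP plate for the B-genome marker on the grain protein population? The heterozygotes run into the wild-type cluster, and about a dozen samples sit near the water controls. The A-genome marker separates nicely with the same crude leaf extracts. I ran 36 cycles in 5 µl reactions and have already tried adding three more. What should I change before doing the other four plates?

From your description, the likeliest problem is that the B assay also amplifies the A or D copy. That adds wild-type signal to every well and pulls heterozygotes towards the wild-type cluster, which extra cycles won't fix. Align the three homoeologues and redesign the common primer with its 3′ end on a B-specific base. PolyMarker helps, and it's worth ordering two candidates.

The dozen near the water controls probably have too little DNA or too much inhibitor for this weaker assay. Check their positions, since failures around the edge suggest evaporation and a poor seal. If they keep failing with clean DNA while the A marker works, consider a deletion or primer-site variant, particularly if this is Gpc-B1, which many wheats lack.

Before the other four plates, run one test with both parents, a known heterozygote or 1:1 parental DNA mix, water and several failed samples. Compare old and new primers on extracts used neat, diluted 1:5 and purified, reading at 36 cycles and again at 39 and 42 while the water stays negative. If dilution or purification separates the clusters, extract quality was the problem. If even the clean mix sits beside the wild type, it's the primers.

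Should redesign fail, try the opposite strand or a tightly linked marker, and resolve ambiguous plants by sequencing a B-specific PCR product.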